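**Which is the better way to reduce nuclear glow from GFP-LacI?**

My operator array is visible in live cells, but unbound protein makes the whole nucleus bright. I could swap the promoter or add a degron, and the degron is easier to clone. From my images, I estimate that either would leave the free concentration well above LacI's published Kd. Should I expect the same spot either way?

No. Swap to a weak promoter and keep the protein stable. A degron also removes LacI that is sitting on DNA, giving it a second exit route: Kd,app = (koff + kdeg)/kon. LacI dissociates slowly, so this can cost roughly tenfold in spot brightness at identical nuclear glow. The published in vitro Kd cannot assure you of saturation in cells.

That magnitude rests on limited yeast evidence, so check yours by plotting spot against background for each construct under identical settings. Use the lowest expression of stable protein that nearly reaches the plateau.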